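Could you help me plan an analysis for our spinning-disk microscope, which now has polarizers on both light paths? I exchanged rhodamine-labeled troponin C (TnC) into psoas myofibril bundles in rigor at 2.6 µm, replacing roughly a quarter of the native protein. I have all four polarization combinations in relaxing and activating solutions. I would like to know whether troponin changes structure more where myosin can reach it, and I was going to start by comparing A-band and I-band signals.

Expect a brighter I-band before any activation. Subunits exchanged in rigor tend to incorporate outside filament overlap, probably because those sites are easier to reach. Even myosin's regulatory light chain favors the exposed region near the filament center, although cross-bridge strain might be expected to loosen it in overlap. Comparing raw signals would therefore confuse uptake with structure. Here is what I would do.

1. Map overlap as it was during exchange. With 1.1 µm thin filaments, it starts 1.3 − 1.1 = 0.2 µm from the M-line and ends at the thick-filament tip, near 0.8 µm.

2. Measure your point spread function (PSF) using small beads imaged through the disk.

3. Fit total intensity with a PSF-convolved model that gives the overlap region and I-band separate label densities, ρ. Start nonspecific binding at 10%. Compare this with a uniformly labeled thin filament, since blur and the central gap between thin filaments already dim the A-band.

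4. Use the four calibrated polarization channels to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis. This matters most, because P2 is normalized for brightness and carries your structural answer.

5. Fit each region's P2 in each solution using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. This accounts for bright I-band signal spilling into overlap.

6. Repeat with uniform ρ. The orientations may barely move, but confirm that. Relaxed TnC should give flat P2 despite uneven brightness, and the sarcomere average should match a whole-fiber measurement.

Then compare the change in P2 on activation between the two regions.

Not every laboratory finds this labeling pattern, so let step 3 establish its size in your bundles. The access explanation is also an inference, which you could probe by exchanging at a longer length and seeing whether the bright region follows the reduced overlap.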